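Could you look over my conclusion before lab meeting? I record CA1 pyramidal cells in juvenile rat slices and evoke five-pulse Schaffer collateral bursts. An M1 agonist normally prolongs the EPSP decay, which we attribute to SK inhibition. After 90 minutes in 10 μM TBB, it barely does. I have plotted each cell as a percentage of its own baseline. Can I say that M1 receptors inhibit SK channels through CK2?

Such plots can arise because TBB itself prolongs EPSPs, even with SK blocked. The agonist has little room left to slow decay, although it may still inhibit SK, and percentages hide the shifted baseline.

Measure SK tail current in voltage clamp instead, at baseline, in agonist, then in 100 nM apamin. Compare F = (I_agonist − I_apamin)/(I_baseline − I_apamin) between TBB and vehicle slices. If CK2 is required, TBB should push F toward 1. Findings differ between labs, so also wash TBB onto apamin-treated cells and watch for slowing.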